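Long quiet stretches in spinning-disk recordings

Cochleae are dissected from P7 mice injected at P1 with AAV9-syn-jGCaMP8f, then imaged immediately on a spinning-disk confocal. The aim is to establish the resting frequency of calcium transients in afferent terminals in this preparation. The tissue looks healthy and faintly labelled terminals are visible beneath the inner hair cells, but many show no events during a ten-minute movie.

Suspect missed events first. Small terminals with little indicator supply too few photons to reveal weak transients on any microscope, even with a newer sensor. Repeat the measurement with Snap25-GCaMP6s tissue, or NeuroD1-Cre tissue expressing Cre-dependent GCaMP6f, under the same bath and imaging conditions, and take your baseline from that. Treat viral rates as minimum values, because dividing by labelled terminals recovers nothing. The shortfall can be around tenfold in vivo, but its size in explants is uncertain and its cause unconfirmed. Check whether event counts rise with resting brightness.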